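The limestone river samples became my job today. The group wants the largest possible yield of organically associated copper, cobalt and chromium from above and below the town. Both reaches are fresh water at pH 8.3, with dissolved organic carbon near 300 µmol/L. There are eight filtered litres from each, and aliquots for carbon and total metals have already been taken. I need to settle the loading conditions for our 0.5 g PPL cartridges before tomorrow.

Capacity is fine, since a litre brings 0.3 mmol carbon and each cartridge takes about 0.5 mmol. The choice that matters is pH. Loading at 8.3 would protect complexes only to send most of them, still charged, into the waste bottle.

At pH 2, I should hold about four times as much organic matter. Even if dissociation costs half the copper per carbon, 4 × 0.5 leaves me twice as well off. Cobalt should gain the full fourfold, and chromium tens of times. For copper or nickel at mid-estuarine salinity, I could expect no such benefit.

Tomorrow I will therefore add trace-metal-grade HCl until the water reads pH 2. Each cartridge gets methanol, 0.01 M HCl, a slowly loaded litre and two cartridge volumes of 0.01 M HCl. Nitrogen drying and elution with 3 mL methanol follow.

These factors may not hold in every river, so I will run unacidified replicates and blanks alongside. Acid might also reduce chromium(VI), so I can claim only what is extractable at pH 2, without inferring native speciation.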